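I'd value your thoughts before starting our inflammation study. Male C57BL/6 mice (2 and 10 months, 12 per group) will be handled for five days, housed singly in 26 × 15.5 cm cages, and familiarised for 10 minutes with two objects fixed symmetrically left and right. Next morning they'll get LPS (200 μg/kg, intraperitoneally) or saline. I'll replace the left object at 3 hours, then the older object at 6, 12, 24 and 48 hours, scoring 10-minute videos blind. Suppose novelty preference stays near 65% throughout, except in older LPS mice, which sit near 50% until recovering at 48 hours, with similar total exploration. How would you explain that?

My first thought is side preference, since a singly housed mouse may favour one end of its cage. But replacing the older object each time puts the novel one on the left at 3 hours, then right, left, right and left. A side bias strong enough to cancel novelty preference in one session would inflate it in the next, producing a zigzag. It can't readily give a steady 50% across four alternating sessions, or a steady 65% in the other groups.

Next I wonder about sickness, because this LPS dose can cause lethargy, and mice that barely explore give scores near chance. That would need a substantial fall in object investigation, whereas total exploration is similar. A selective loss of interest in novelty remains possible, but general malaise fits poorly.

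I also notice that the delay since the previous session lengthens as testing proceeds. However, every group shares that schedule, older saline mice manage it, and recovery comes after a full 24-hour delay, so the deficit isn't explained by harder tests.

I would read this as a transient, age-dependent impairment of object recognition after LPS, present from 3 to 24 hours and resolved by 48. The likeliest explanation is a stronger or longer neuroinflammatory response in the middle-aged mice, plausibly through primed microglia and cytokines disrupting hippocampal and perirhinal function, although behaviour alone won't establish that. The 3-hour failure concerns an object learned before injection, suggesting disturbed retrieval or retention, while later failures could also involve encoding. Success at 48 hours suggests that they could already learn again during the 24-hour session.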